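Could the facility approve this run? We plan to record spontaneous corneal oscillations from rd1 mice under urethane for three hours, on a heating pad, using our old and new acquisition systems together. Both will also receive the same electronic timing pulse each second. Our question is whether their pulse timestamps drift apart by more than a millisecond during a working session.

Cooling is the usual concern over three hours, and your heating pad addresses it.

You will also be recording a living circuit through a drug that affects it, which can turn an apparent baseline into a treatment effect. Urethane slows the rd1 rhythm to 7-8 Hz and narrows it to about 1 Hz, whereas ketamine/xylazine gives 10-15 Hz with a width near 5 Hz. That matters whenever a conclusion rests on the peak's position or shape.

Yours rests on electronic pulses and two clocks. The retinal rhythm will very likely be slowed, but it cannot change when either system stamps a pulse. Please go ahead with urethane as planned, subtract the paired timestamps, and compare the accumulated drift with your one-millisecond limit.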